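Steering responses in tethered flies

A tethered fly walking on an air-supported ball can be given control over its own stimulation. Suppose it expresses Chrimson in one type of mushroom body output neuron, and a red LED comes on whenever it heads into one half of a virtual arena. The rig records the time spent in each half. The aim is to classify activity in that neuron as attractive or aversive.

The usual approach is to choose one strong LED setting, but the resulting label may hold only there. In light preference assays, activating MBON-γ2α′1 or MBON-β′2mp has opposite effects in dim and bright light, relative to controls. Other cells and tethered rigs need their own check.

Run several intensities, including dim ones, and measure irradiance at the fly. Include genetic controls at each, because their response to red light also varies. Check that walking is intact, and test the genotype-by-intensity interaction. Report the whole curve, and attach an intensity to every valence you assign.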